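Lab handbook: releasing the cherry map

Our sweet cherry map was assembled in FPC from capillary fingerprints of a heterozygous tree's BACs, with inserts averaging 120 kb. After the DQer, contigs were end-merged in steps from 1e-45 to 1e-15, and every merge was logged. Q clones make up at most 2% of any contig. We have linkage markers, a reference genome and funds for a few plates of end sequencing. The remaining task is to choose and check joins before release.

When contigs retain around 20% or more questionable (Q) clones, they deserve first attention, since they may contain false joins from the initial build that resist the DQer and stricter cutoffs. No cherry contig comes near that level. Proceed with the ordinary review of weak merges and marker conflicts.

1. List the merges, starting with those made at 1e-15. They were accepted on the least fingerprint evidence.

2. Add contigs carrying markers from different linkage groups. Give priority to conflicts that straddle a merge, because two clues then point to one join.

3. Pick several clones on both sides of each join, and include a few randomly chosen contigs. Labs have had mixed results with Q counts as a guide, and this sample checks that errors are not being overlooked in our map.

4. Sequence the clone ends, mask repeats and align them. Keep unambiguous pairs in consistent orientation within about 240 kb, twice our mean insert, so that doubtful placements do not drive edits.

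5. Accept a join when both sides fall in one continuous region. Clones from the two haplotypes may look duplicated, but they align to the same interval and give no reason to split.

6. Reject a join when at least two clones anchor to one chromosome and at least two others to another. Examine distant clusters on one chromosome as well, since that rule misses them.

7. If a single clone conflicts, remove it or fix its marker assignment. Keep the contig, because one clone cannot establish a false join.

8. Undo rejected joins with a stricter rebuild, or manually at the anchors. Confirm that each piece maps to one region, which shows that the cut was correctly placed.

9. Record the edits so that users can trace them, and release the map. Extend the checks first only if the random sample reveals false joins.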